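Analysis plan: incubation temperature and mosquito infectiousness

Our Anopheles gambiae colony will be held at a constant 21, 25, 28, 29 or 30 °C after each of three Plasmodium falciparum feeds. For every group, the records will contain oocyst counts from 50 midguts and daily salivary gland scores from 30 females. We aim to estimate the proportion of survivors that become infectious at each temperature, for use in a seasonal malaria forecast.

The primary parameter will be conversion, C, the probability that an oocyst-positive female ever becomes gland-positive. Oocyst prevalence, O, misses heat damage occurring after establishment. We expect C near one at 25 °C and a steep decline above 28 °C, making O roughly seven times too high as a measure of infectiousness at 30 °C. That expectation is thinly supported, so we will check it in each feed.

Dissections will continue until gland prevalence levels off. At each temperature, we will fit oocyst counts and gland scores jointly, treating positives as binomial with probability O × C × F(t). Timing enters through

F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k],

where μ and k are the mean and dispersion parameters of zero-truncated negative binomial oocyst loads, and G is the cumulative gamma distribution of development times.

These fits will guide pooled curves, such as separate logit-quadratics for O and C. We will compare fitted C with the gland plateau divided by O, and report O × C with its interval. Mortality will be analysed separately, and conclusions will cover sporozoite presence at constant temperatures only.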